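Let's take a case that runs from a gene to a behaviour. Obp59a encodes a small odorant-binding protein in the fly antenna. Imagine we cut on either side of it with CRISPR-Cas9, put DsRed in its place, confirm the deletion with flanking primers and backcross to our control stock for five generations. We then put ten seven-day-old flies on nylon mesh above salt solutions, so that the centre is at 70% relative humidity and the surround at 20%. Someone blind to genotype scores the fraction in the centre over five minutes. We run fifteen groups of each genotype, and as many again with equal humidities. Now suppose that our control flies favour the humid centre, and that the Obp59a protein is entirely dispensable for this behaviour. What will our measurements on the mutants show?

Five backcrosses leave us with DsRed, the DNA closely linked to it and roughly 3% of the unlinked original background. Could something carried along alter behaviour? An unlinked off-target mutation has probably been lost, a linked variant would have to happen to affect humidity choice appreciably, and DsRed is a routine marker with no expected role in that choice. None is likely to create a difference here.

We therefore expect the mutants to gather in the 70% centre about as strongly as the controls, with overlapping scatter across the fifteen groups. With equal humidities, both genotypes will lose that attraction and show a similar baseline, set by the centre's area and their tendency to follow walls.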